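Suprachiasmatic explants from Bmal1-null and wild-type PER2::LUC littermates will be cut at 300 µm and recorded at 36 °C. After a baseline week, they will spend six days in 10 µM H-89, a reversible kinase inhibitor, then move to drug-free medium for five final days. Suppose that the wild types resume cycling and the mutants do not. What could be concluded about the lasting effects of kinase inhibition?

Model answer: The design gives a fragile system one opportunity to restart, and judges it against a robust one. A network that oscillates only through coupling between its cells may stay quiet after a treatment ends, even though tissue with a clock in each cell resumes at once. Its silence need not mean that the ability to oscillate is gone.

Here the mutants are the fragile network, and the five final days are their only opportunity. The experiment would underestimate recovery, and could suggest permanent damage where there is only a pause. We could conclude just that the mutants had not recovered after one change.

After days in H-89, Bmal1-null explants usually remain arrhythmic through one washout and restart after a second. Neither the drug's reversibility nor the wild types' recovery guarantees otherwise. The evidence is limited and the cause unknown: residual drug and a need for another stimulus from fresh medium are both possible.

After the five days, I would lift every insert into another dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, and record for at least another week. I would count only repeated peaks as recovery, and report the fraction recovering after each washout before claiming that suppression persists.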